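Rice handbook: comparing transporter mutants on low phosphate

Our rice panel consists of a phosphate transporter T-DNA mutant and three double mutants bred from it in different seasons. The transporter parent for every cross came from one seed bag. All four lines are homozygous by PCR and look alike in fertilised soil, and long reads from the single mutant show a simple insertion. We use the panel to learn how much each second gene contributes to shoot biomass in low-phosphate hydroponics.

Establish the structure around the insertion in all four lines before comparing biomass. The reads in hand describe only the single mutant. PCR shows that the insertion is present and the intact allele absent, so one bag can hold versions with and without a large adjacent duplication, and each cross can fix a different one. Fertilised soil may hide the difference.

1. Record each line's founding plant and sample the seed generation going into the tanks, because every single-plant selection is a chance for lines to diverge.

2. Obtain long reads from every line and assemble each insertion locus separately. This step matters most, because no line can stand in for another.

3. Plot windowed depth divided by the genome-wide median for several hundred kilobases on both sides. Expect about 1 without a duplication, 1.5 for a heterozygous one and 2 for a homozygous one. Depth is needed because a duplication longer than the reads can leave normal-looking flanks. Use split reads to find breakpoints and orientation.

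4. If a variant appears, screen individuals from each line and the original bag by breakpoint PCR to learn who carries it. Testing n random plants detects a type at frequency p with probability 1 − (1 − p)^n, so 29 plants give about 95% for a type present in one plant in ten.

5. Grow the original stock on low phosphate and weigh plants individually. Distinct size classes suggest variation that a tank mean would conceal.

6. Rebuild the key double with an independent transporter allele. Changing only the second gene's allele could leave the same rearrangement in place.

7. Check that biomass follows the intended mutations across alleles, and test whether it cosegregates with any variant, before crediting a second gene.

How often related lines differ is unknown. Record any unexamined line as homozygous for the insertion with flanking structure undetermined.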